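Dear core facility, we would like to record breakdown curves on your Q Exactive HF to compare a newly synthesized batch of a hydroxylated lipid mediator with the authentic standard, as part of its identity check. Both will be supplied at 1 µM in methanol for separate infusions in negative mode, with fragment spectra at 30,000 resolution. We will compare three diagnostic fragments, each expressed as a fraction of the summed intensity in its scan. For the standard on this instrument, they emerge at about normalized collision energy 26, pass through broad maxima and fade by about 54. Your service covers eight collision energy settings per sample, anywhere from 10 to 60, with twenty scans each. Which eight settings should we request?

Start with where your fragments carry information. They appear near 26 and fade by 54, a window of 28 units. Spreading eight settings evenly from 10 to 60 makes sense for a compound whose behavior is unknown, but here it would put points near 10, 17, 24 and 60, spending half your measurements where the diagnostic ions are essentially absent.

Eight settings across the known window give seven intervals of four units. Could that spacing miss something? A narrow peak might slip between points, but your maxima are broad, so each should be sampled several times. Crowding the points around the maxima would sacrifice the rising and falling flanks, where a shift between two curves shows most clearly.

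Next, consider whether the window can be trusted. Normalized collision energy does not transfer perfectly between instruments, but your limits come from this standard on this instrument. The new batch could fragment earlier or later if it is the wrong compound, yet that should also alter the fractions inside the window. You do not need to capture its whole curve to see a mismatch.

A very low setting would show the intact precursor, but says little about these three fragments. Repeating a setting also buys little, since twenty scans already show the short-term scatter. Modest differences in concentration or spray efficiency should largely cancel when you divide by the summed intensity. What would not cancel is a contaminant isolated along with the precursor, because its ions would enter that sum.

I would request 26, 30, 34, 38, 42, 46, 50 and 54 for both samples, with otherwise identical acquisition settings. As the one check, look through the resulting spectra for substantial extra peaks before interpreting any difference in the fractions. I am confident that this is a sound use of eight settings. Matching curves would support the identity, although they would not establish stereochemistry, since stereoisomers can fragment almost identically.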